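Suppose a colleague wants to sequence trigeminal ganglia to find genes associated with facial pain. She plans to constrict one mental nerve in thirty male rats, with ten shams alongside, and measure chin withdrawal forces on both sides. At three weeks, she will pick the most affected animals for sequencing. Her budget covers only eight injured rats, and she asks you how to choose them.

Her gene list can only be as good as her labels, so begin with the measurement. Have her spend about 12 days teaching the rats to rear and eat continuously from her fingers. The chin is then accessible, but expect withdrawal at about 16–32 g. With paw filaments ending at 15 g, many animals would tie at the ceiling. She needs a series reaching 40 g, and three baselines.

Now, you might pick the rats with the biggest difference between sides. But the uninjured threshold can roughly double within three weeks while the injured one stays put. She could spend her whole budget on rats whose injured side never became more sensitive.

Instead, divide each side's final threshold by its own baseline. Select animals whose injured side has fallen beyond the variation among shams, with fasting and rewards held constant. There may be none, and then she cannot label these samples mechanically hypersensitive.

The drift is known from just one laboratory and its cause is untested, so she should plot both sides before committing any tissue.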